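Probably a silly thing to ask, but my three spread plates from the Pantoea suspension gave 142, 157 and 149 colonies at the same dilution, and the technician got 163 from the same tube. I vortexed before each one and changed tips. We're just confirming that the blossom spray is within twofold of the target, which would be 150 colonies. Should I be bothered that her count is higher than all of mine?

No, her count agrees well with yours. At around 150 colonies, random sampling alone gives a standard deviation of about 12, the square root of the count, so most plates will fall between roughly 125 and 175 even with perfect technique. Your mean is 149, and her 163 is only about one standard deviation above it. With four plates, there is also a one in four chance that hers will be the highest.

Your twofold window is 75 to 300 colonies, and all four counts sit comfortably inside it. Record the overall mean of 153, convert it to CFU per mL with your dilution and plated volume, and go ahead with the spray.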